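Read hastily, a clearer doughnut-shaped activity pattern in recorded navigation neurons than in simple simulated ones means that the simulation lacks the pattern. But keeping only the busiest moments favours recordings, probably because those moments are reliable in brains and noisy in the model. Random sampling reverses the ranking.

I also read about a shortened cell-surface receptor whose missing end can be replaced by a peptide. Cell fusion assays scheduled for the intact receptor understate the repair, probably because the shortened one engages slowly. Both comparisons use a common procedure that suits one side.

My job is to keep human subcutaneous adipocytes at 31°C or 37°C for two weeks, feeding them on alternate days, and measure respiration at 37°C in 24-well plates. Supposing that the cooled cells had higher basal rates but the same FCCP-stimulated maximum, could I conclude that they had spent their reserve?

I would be testing differently prepared cells on one group's home ground, which can shortchange the visitors. My assay temperature is the sampling rule, and my cooled cells are the shortened receptor. I might miss added capacity.

In cool-adapted mouse adipocytes, a higher maximum is visible at 31°C but can be hidden at 37°C, for unknown reasons, while the roughly 2.5-fold basal rise appears at both. For human cells this is only a suspicion, but equal maxima wouldn't establish unchanged capacity or lost reserve.

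Each receptor gets its own preincubation temperature, but I can't copy that, because warmth itself speeds respiration. I'll assay both groups at 31°C and at 37°C, normalize to DNA, and test whether the difference between their maxima depends on assay temperature.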